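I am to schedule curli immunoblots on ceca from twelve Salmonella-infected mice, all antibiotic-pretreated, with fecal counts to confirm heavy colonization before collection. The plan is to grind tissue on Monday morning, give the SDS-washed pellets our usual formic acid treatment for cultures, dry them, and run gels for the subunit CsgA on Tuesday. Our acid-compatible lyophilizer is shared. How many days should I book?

Too few bacteria would be anyone's first worry, but the fecal counts will tell me that I am starting with well-colonized animals.

What bothers me is that the timetable comes from accessible material, and my target is packed inside something else. A treatment acts only as far as it penetrates, and the untouched remainder drops out of the measurement. I remember this from chromosome contact mapping, where a restriction enzyme cuts DNA poorly in thick fixed sections, possibly because it diffuses badly through them.

For me the agent is acid, and the obstruction may be cecal debris, though that has not been proved. Any error will run toward false negatives. With a one-day booking, I could get twelve blank lanes and then find the machine taken.

Curli in gut tissue can survive a single treatment and stay in the well, while three rounds free CsgA monomer and dimer. Each pellet from 50 mg of tissue therefore gets 500 µL of fresh 90% formic acid, an hour at −80°C and 24 hours of drying, three times. That makes 75 hours plus handling, so the gels move to late Thursday or Friday. I will leave the wells on for transfer, book Monday through Friday, and reserve time the following week to give extra rounds to any material whose signal stays in the well.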